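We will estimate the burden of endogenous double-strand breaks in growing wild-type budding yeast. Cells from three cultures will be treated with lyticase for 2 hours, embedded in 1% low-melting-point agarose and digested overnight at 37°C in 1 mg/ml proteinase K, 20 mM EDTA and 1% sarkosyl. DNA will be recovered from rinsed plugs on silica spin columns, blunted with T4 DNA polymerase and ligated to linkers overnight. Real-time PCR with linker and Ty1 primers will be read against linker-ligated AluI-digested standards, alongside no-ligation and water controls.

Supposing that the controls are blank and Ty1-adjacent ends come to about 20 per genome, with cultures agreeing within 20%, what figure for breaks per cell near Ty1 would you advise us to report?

I start with what the PCR counts: any end that can be blunted and ligated within amplifiable distance of a Ty1 primer. It cannot tell when that end formed, so everything before ligation matters.

Could embedding break the DNA? Handling spheroplasts might add a little damage, but lysis inside agarose protects chromosomes well enough to keep them whole for pulsed-field gels. I would not expect it to dominate.

The silica column worries me much more, because it removes that protection before the ends are tagged. Binding, spinning and elution typically leave fragments of roughly 20 to 50 kb or less. For a 12 Mb genome, that means at least roughly 250 to 600 breaks, and T4 polymerase will make many of those ends ligatable. With about 30 full-length Ty1 elements, or a few hundred sites if the primer recognises solo LTRs, and an amplifiable window of around a kilobase, I roughly estimate one to tens of detectable ends per genome. That is the same order as the supposed result. By contrast, a single persistent break can arrest a yeast cell, so 20 near Ty1 alone is implausible in a growing wild-type culture.

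What would I see with no endogenous breaks at all? The water and no-ligation controls would still be blank, since sheared ends also need a linker to amplify. The cultures would still agree, since the columns shear them alike. The AluI standards would not reveal the ends' origin either.

I would report no figure for breaks per cell from this protocol. The 20 most likely reflects mainly extraction damage and is at best a loose upper bound. Blunt and ligate inside the rinsed plugs, wash out free linker, and only then purify the DNA. Run split plugs through both orders, with an in-plug restriction digest as a positive control. I expect the signal to fall sharply when ligation comes first.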